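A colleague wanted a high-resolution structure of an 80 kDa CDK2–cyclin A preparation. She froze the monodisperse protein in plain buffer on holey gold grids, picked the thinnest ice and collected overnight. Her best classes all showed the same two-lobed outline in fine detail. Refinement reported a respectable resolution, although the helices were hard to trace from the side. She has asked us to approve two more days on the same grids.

More time on these grids would mostly record the same projection. The repeated outline and blurred helices indicate preferred orientation, which even perfectly monodisperse protein can show. Tilting by 30° would fill only half of Fourier space from a single view.

She should refreeze with 200 µM of the lysine-rich, 21-residue additive peptide that resembles the amino terminus of cyclin B1. It is mixed on ice with complex at 0.4 mg/mL, whereas detergent often demands several times that concentration. A second aliquot should be frozen without peptide, because experience with the additive is limited and the size of its benefit is uncertain.

Approval should depend on a screen of at least 500 movies from each, classified in 2D and refined in 3D. She should compare angular plots and directional resolution, and proceed only if views are widely spread and the streaks have gone. A long collection may then approach 2.3 Å. Any unassigned density in a substrate groove will need checking against the additive.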